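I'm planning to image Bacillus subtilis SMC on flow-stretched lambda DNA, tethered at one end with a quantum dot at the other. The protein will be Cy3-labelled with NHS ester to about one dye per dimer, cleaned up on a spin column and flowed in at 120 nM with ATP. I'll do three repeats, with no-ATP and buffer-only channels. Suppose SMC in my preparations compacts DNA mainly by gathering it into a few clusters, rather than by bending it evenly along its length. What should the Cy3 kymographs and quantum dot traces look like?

Cy3 reports where the protein is, while the quantum dot reports overall DNA length. Even bending would give fairly uniform fluorescence along a shrinking molecule, whereas clustering concentrates protein and DNA at a few sites. Either can shorten the DNA smoothly, so the kymograph is the better discriminator. With about one dye per dimer, spot brightness will roughly track protein number.

You should therefore see a few bright Cy3 streaks with dim stretches between them, brightening, drifting towards the tether and sometimes merging. The quantum dot should move towards the tether as they grow, possibly with pauses and bursts, while staying at full extension in the buffer-only channel.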